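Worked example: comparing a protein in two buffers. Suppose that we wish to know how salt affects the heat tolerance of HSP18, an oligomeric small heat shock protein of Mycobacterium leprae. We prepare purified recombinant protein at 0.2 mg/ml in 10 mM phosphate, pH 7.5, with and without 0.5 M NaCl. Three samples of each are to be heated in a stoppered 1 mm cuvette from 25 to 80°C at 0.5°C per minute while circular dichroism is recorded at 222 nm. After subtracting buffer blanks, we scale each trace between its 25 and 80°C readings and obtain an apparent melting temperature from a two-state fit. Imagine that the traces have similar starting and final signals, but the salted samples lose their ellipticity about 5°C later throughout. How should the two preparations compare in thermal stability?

I start from what a two-state fit was built for: a small, single-domain protein that unfolds reversibly. HSP18 is an oligomer with a β-rich core and flexible ends, so it may rearrange, dissociate and unfold in stages that 222 nm cannot separate. That would undermine a fitted enthalpy or free energy. To overturn the ranking, though, the curves would need to cross or differ enough in shape that their midpoints described different events. Here the whole transition moves by about 5°C, so I get the same order at any fraction of signal lost, without a model. The similar starting and final signals also mean that scaling hasn't manufactured the shift, even if some structure survives at 80°C.

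The method also relies on a transparent solution. Chloride absorbs strongly near and below 200 nm, but is little trouble at 222 nm in a 1 mm cell. Salt could promote aggregation, but substantial precipitation would usually bring the signal loss forward or alter the final reading, and neither is seen. Unfolding may still be irreversible, making the midpoint dependent on heating rate, but rate and protein concentration are matched and only an apparent value is claimed.

I conclude that HSP18 is more thermally stable in 0.5 M NaCl, with an apparent melting temperature about 5°C higher under these conditions. Its secondary structure persists to higher temperatures in salt, whether or not it unfolds through intermediates.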